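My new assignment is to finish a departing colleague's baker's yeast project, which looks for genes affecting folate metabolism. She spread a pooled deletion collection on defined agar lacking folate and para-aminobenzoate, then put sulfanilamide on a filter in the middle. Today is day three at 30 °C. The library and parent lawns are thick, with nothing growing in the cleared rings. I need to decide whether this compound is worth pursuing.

I cannot judge that yet. In E. coli, mutants resistant to sulfonamides can take about a week to emerge within the zone, because the drug still slows them while the distant lawn races ahead. Yeast might do likewise, though I have no established timing for it. Today's entry will read "undecided". I will keep both sets of plates humid for at least seven days, count ring colonies daily, and score once library counts minus parent counts level off. If the rings stay bare, I can claim only that these conditions revealed no resistance.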